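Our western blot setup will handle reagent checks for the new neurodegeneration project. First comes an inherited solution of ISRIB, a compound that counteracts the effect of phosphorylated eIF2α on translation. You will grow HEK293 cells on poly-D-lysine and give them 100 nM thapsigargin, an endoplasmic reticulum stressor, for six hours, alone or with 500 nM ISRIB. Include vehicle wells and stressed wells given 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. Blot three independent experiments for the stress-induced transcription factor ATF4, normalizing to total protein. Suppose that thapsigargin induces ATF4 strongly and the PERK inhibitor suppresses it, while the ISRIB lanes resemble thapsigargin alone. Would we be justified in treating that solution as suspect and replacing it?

ISRIB has a real ceiling, so the first question is whether good compound could fail here. Phosphorylated eIF2α inhibits the exchange factor eIF2B, and ISRIB opposes this by stabilizing the active form of eIF2B. When phosphorylation is very high, the inhibitor wins and ATF4 is translated anyway. A PERK inhibitor acts upstream and escapes that limit, so its success alone does not prove ISRIB should work. However, 100 nM thapsigargin in HEK293 cells is a moderate stress at which ISRIB normally reduces ATF4 clearly. Some residual ATF4 would be unsurprising, but no reduction at all would be unexpected.

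Too little compound is also an unlikely explanation if the label is right. ISRIB acts in cells at roughly 5 to 30 nM, so 500 nM gives you more than a tenfold margin. Nor is six hours a problem. ATF4 messenger RNA can rise in that time, but its translation still depends on reduced eIF2B activity, and the protein turns over quickly enough for the blot to reflect continuing synthesis.

That leaves the assay itself. Strong induction over vehicle shows that the stressor and antibody work, while suppression by GSK2606414 supports PERK dependence and shows that you can detect a decrease. Total protein normalization accounts for unequal loading, and three independent experiments make a single dosing slip implausible. By contrast, an inherited solution could easily be mislabeled or underconcentrated, particularly because ISRIB dissolves poorly and can precipitate.

Yes, you would be justified in treating the solution as suspect and replacing it. The blot would not tell you what had gone wrong with it, but I am fairly confident that sound ISRIB would visibly lower ATF4 under these conditions. Go ahead with the check as planned.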